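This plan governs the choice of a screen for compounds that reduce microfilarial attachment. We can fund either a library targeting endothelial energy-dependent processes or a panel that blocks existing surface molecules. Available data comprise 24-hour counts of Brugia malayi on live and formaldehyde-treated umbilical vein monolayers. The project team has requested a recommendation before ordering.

The choice depends on whether attachment requires endothelial metabolism, which these counts cannot establish. Fixation can itself multiply binding by ten or more, concealing any loss caused by inactivity. Because findings differ across laboratories, we will check that effect separately.

Before purchasing, we will compare live, unfixed azide-treated and coated cell-free wells in identical serum. Sodium azide will be titrated to the minimum inactivating dose that preserves confluence, applied for two hours at 37°C, and removed with five warm PBS washes. A run qualifies only if treated cells are inactive and confluent both after washing and at 24 hours, worms move normally, and background is low. Unnoticed recovery could send us toward the wrong library.

Each independent run contributes d = ln(azide/live). Across n runs, we will calculate the 90% interval as exp[mean(d) ± t × SD(d)/√n], using n − 1 degrees of freedom. An interval within our chosen margin of 0.67 to 1.5 favours surface blockers. A clear reduction beyond that margin favours the other library. Any other outcome defers the purchase.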